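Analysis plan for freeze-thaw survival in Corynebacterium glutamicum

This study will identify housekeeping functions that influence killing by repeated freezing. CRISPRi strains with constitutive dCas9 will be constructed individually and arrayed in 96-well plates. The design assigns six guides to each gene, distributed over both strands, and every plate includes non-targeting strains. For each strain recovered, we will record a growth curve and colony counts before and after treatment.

Strands will be analyzed separately. Strong, coding-strand guides against ribosomal genes will probably yield no usable strains, so relying on them would omit these genes. Template-strand strains will supply labeled partial loss-of-function scores instead, because mild repression affects such dosage-sensitive targets. They will never serve as controls.

We will calculate log10(colonies after/colonies before), subtract the non-targeting mean, and plot template-strand strains by functional class. We predict higher survival across ribosomal genes, although direct evidence covers only antibiotics in one species. Flat results will be reported as inconclusive.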